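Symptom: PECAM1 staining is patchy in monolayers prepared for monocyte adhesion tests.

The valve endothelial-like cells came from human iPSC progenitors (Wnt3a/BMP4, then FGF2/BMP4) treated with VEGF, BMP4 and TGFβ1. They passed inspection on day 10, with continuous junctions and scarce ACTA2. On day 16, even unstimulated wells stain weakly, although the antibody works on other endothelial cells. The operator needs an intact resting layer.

Likely cause: The culture has drifted toward a mesenchymal identity. BMP4 and TGFβ1 can promote this change, and it may become visible only after a clean day-10 inspection. Tightening that inspection will not ensure stability.

Confirmation: Compare resting day-16 wells with day-10 material. Look for elongated cells, loss of nuclear NFATC1, and higher COL1A1, POSTN, CDH2 or TWIST1. Overgrowth by other cells can produce the same picture.

Remedy: Return to day-4 progenitors and specify with VEGF alone. Use Matrigel, 100,000 cells/cm² and E6 supplemented with 100 ng/mL VEGF-165. Include 10 µM Y27632 on the first day only. Refeed every 48 hours without BMP4, TGFβ1 or FGF2, and hold resting wells at the same VEGF concentration through day 16. Approve the preparation on its shape and markers at the age when you will use it.

Limits: Findings are inconsistent across laboratories, and some cultures last several passages before changing. This remedy has been followed in just one line, to day 16. Verify it in yours, and check baseline adhesion separately, since VEGF can affect it.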